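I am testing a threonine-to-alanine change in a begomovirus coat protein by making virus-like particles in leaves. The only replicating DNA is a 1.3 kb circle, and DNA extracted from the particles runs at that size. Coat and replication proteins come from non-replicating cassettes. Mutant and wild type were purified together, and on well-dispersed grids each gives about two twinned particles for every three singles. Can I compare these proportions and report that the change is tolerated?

Yes, that comparison suits your experiment. Pair counts become misleading when full-length DNA is available, because a protein with a defective interface can then make two adjacent isometric shells that resemble a geminate and band normally. Your particles contain only a half-length circle, which fits within one shell. With that DNA, an interface defect is expected to give singles alone, so your twinned particles can be read in the ordinary way.

1. Code the grids and choose fields without regard to their contents.

2. Count twinned particles (G) and singles (I), noting broken or overlapping objects separately.

3. Calculate G/(G + I) for each preparation.

4. Repeat with independent infiltrations, keeping the handling matched, and report the difference between mutant and wild type with a confidence interval.

Your control is giving about the proportion expected for a begomovirus protein with DNA of this size. If the mutant continues to match it, report that the substitution is tolerated for geminate assembly under these conditions.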